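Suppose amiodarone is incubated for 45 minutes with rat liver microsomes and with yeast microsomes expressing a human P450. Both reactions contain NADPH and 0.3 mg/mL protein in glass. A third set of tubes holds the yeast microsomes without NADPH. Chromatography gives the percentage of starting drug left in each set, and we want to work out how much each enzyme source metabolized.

Let M be the percentage removed through NADPH-dependent metabolism and B the percentage lost otherwise. Treating these as approximately additive, recovery is 100 − B − M with NADPH and 100 − B without it. Subtraction within one preparation cancels B, giving:

M = 100 × (parent without NADPH − parent with NADPH) / starting parent.

Now subtract across preparations:

Yeast control recovery − liver reaction recovery = M(liver) + B(liver) − B(yeast).

The backgrounds cancel only if equal. With hydrophobic drugs they can differ by tens of percentage points, notwithstanding glass and matched protein. Set M(liver) to zero, and a larger liver background still yields substantial apparent turnover. A smaller liver background would instead conceal real activity.

Our liver measurement is one equation with two unknowns, so it permits no estimate of M, however provisional. We report liver recovery and leave its fraction metabolized undetermined.

The background difference is sparsely studied and cannot be predicted for amiodarone. We must measure it by repeating both preparations with and without NADPH, extracting identically, and checking each within-preparation difference against replicate scatter.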